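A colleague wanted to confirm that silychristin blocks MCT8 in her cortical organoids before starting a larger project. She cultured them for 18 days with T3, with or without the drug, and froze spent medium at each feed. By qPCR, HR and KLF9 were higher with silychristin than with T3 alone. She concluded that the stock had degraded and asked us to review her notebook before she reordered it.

Her conclusion does not follow. Chronic silychristin plus T3 can raise these transcripts, as deiodinase inhibition does, so blockade need not lower expression. She should measure medium T3 against matched organoid-free incubations and calculate depletion = 1 − (T3 with organoids / T3 without organoids). Less depletion than with T3 alone, without tissue loss, supports inhibition. She should then measure 3,3′-T2 and 3′-T1. An unchanged T2 / (T2 + T1) suggests transport inhibition, while a high share suggests deiodinase inhibition. Evidence for these patterns is limited, so she should include an iopanoic acid control.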